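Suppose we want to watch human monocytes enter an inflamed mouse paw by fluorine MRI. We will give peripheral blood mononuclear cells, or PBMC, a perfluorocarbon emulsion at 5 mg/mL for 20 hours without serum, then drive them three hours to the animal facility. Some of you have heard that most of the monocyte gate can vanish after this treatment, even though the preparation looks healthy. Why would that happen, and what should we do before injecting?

Nobody has established why. The effect itself is real. With at least one emulsion, human PBMC labeled and transported this way show around a tenth of the CD11b+CD14+ fraction found in unlabeled cultures, while overall viability barely moves.

Labeled monocytes are said to cling to plastic, so they may stay in the flask. They might die selectively. Or they might be in your tube, displaying less CD14. Notice that the first two possibilities deprive the mouse of monocytes and the third does not. Neither overall viability nor a CD14 percentage will tell you which situation you face.

So split one donor's cells into labeled and unlabeled cultures, and give both the same harvest and the same drive. Stain for viability, CD45, CD11b, CD14, HLA-DR and CD33, add counting beads, and count live monocytes with CD14 left out of the gate. If the counts agree, confirm that in further donors and carry on. If the labeled count is lower, size the preparation from that yield. We will schedule the mice once we have this count.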